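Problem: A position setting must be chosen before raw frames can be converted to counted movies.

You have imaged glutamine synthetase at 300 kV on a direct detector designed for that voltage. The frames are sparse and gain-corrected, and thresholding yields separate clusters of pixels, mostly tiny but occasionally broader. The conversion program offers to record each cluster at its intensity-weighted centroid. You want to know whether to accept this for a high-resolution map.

Solution: Accept it. Centroids become a concern when a 300 kV detector runs at 120–200 kV. More events then cover five or more pixels, and faint charge, probably from backscattering, drags their centroids off the entry point. Those events are better counted by sharing one count evenly among their pixels.

Your frames were recorded at 300 kV, where large events are uncommon and special handling gains little. Place each electron at its sub-pixel centroid and continue to motion correction. Avoid spreading every event, which would blur well-located electrons.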